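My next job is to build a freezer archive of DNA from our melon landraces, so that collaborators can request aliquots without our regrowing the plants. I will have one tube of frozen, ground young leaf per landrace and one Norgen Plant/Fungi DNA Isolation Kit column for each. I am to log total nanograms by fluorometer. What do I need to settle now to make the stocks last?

The yield of young melon leaves in this kit depends on lysis temperature, and room temperature gives around one and a half times what the standard 65°C does. For my archive, that means about three aliquots for every two I would get by heating. I don't know the cause, and I don't need it to choose. I won't have to buy anything or alter the binding, washing and elution. I'll give every melon powder 10 minutes in lysis buffer at about 25°C and record that in the log.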